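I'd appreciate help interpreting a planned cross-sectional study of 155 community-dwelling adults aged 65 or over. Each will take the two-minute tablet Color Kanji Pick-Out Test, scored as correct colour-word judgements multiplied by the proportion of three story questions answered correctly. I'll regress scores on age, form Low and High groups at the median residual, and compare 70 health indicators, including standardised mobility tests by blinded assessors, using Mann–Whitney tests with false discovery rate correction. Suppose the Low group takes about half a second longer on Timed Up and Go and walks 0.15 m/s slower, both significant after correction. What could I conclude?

Let's draw score against age and put the regression line through it. The residual tells us how well each person performs for their age, and cutting at its median gives us groups of 77 and 78 with broadly similar ages.

Could that cut manufacture a mobility difference? People just either side of it are nearly identical, so we do lose information. But we chose the boundary without looking at mobility, and if score and mobility were unrelated, splitting would not make them related. For a roughly linear relationship, a median split shrinks the correlation to about 80% of its original size. We are therefore more likely to miss an association than invent one, and these two have also survived correction across 70 indicators. Plotting the continuous residuals would show us the shape.

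Next we ask what else travels with the score. Education, sex, vision or general health could influence both tablet performance and walking. To explain the whole 0.15 m/s, a characteristic that slowed people by 0.3 m/s would need to be 50 percentage points more common in the Low group. That is a large imbalance, although several smaller ones could contribute. This limits our explanation of the association without removing the observed difference.

So we can conclude that, in this sample, older adults who score lower for their age have modestly poorer mobility, with two blinded measures agreeing. The 0.15 m/s gap is large enough to matter functionally, while half a second on Timed Up and Go is small for an individual. We can report that as a credible cross-sectional association. It does not establish causation, predict falls or decline, or make the median a clinical cutoff.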